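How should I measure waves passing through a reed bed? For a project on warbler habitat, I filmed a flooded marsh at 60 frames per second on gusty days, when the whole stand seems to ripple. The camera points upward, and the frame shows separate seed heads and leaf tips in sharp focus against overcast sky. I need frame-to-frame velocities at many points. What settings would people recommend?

**Best answer:** Use ordinary KLT tracking with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit, then overlay the tracks to check them.

You would switch to roughly 129 pixels, one level and an 8-pixel limit if you were tracking open water, where similar, shape-changing ripples invite false matches. Your camera sees distinct plant parts against sky, so each point has a lasting identity. Enlarging the window here would merely mix together reeds that sway differently.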